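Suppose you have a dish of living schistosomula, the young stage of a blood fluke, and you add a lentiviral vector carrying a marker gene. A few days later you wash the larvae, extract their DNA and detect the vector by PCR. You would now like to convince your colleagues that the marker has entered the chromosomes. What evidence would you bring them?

Bring a heated-vector control and sequenced junctions. An equal dose of vector, given two hours at 65°C, should leave almost no signal, while active vector should yield long terminal repeats joined at their final CA directly to worm DNA. Cell culture habits suggest blocking transduction with an antiretroviral, but that can make success look like failure. In whole schistosomula, expect much the same signal with or without drug, even one needing no activation. That expectation rests on limited work in Schistosoma mansoni, so test sensitivity yourself in other stages or species.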